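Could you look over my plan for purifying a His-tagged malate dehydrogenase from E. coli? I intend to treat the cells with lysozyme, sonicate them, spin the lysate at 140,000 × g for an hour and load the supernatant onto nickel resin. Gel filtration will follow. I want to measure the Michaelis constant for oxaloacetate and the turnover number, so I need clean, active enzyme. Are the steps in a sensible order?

Yes, keep that order. The timing of lysozyme deserves thought when you are collecting large envelope particles. In a Porphyromonas gingivalis strain without gingipains or anionic lipopolysaccharide, a protocol that digests before lysis leaves PorK/N rings swamped by OmpA-like proteins, while one that digests and washes the pellet after lysis gives much cleaner rings. You, however, are keeping the supernatant of an ultracentrifuge spin. Membranes and large wall fragments go into the pellet you discard, so cleaning that pellet would gain you nothing.

1. Resuspend each gram of cells in about 5 mL of 50 mM Tris pH 8.0, 300 mM NaCl and 10 mM imidazole. Use protease inhibitors without EDTA, which can strip nickel from the resin.
2. Add lysozyme to 1 mg/mL and leave the suspension on ice for 30 min to weaken the walls.
3. Sonicate in short bursts on ice until the lysate is no longer viscous.
4. Spin at 140,000 × g for an hour at 4 °C, and draw off the supernatant without disturbing the pellet.
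5. Load the nickel resin, wash with about 20 column volumes of buffer containing 25 mM imidazole, and elute with 250 mM imidazole.
6. Run gel filtration in your storage buffer to remove imidazole and aggregates.
7. Check the peak by SDS-PAGE, pool the clean fractions, and find their concentration from the absorbance at 280 nm and the calculated extinction coefficient.
8. Follow NADH consumption at 340 nm over a range of oxaloacetate concentrations, with NADH saturating. Make the oxaloacetate fresh, and fit the initial rates, allowing for substrate inhibition if they fall at the top of the range. Divide the maximum rate by the active-site concentration to get the turnover number.

Go ahead with lysozyme at the start, as you planned.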